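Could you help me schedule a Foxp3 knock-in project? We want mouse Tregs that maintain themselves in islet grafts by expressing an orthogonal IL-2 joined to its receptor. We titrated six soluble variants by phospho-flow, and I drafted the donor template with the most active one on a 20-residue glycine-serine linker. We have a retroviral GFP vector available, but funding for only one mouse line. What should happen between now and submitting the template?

Screen a panel of fusions retrovirally, including your weakest selective ligands, before committing to that template. Soluble activity can point to exactly the wrong construct: a potent ligand attached to its receptor may leave Tregs effectively starved, while an attenuated one keeps them alive and dividing. Early receptor degradation is a possible but untested cause. The evidence covers very few variants in one mouse system, so let your own panel decide.

1. Clone strong, intermediate and weak ligands, each with glycine-serine and CD25-derived linkers. Model the gap between termini first; 15–26 residues is a starting range for about 41 Å. Ligands can prefer different linkers, so your single spacer could hide the winner.

2. Transduce Tregs and remove cytokine, with starved and IL-2-fed controls alongside. Read phospho-STAT5 at 15–18 hours after transduction and around day three.

3. Examine GFP-negative cells in those wells, and reject constructs that stimulate them. A tether does not guarantee selectivity.

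4. Make the decision on lasting function. Divide the GFP-positive fraction on withdrawal day five by the day-one fraction. Look for a ratio clearly above the starved vector control, together with maintained Bcl-2 and dye dilution. A construct can pass one phospho stain and fail here.

5. Investigate failures before reaching for higher affinity. A peak that fades with Socs2 and Cish induced suggests feedback. Signal that starts low, with transgene RNA present and neither gene induced, suggests an upstream block. Compare surface with total fusion protein, because GFP does not report receptor abundance.

6. Confirm that the leader still responds to native IL-2 and other common gamma-chain cytokines.

7. Knock it into Foxp3 in cultured cells, repeat the withdrawal test, and verify that conventional T cells do not express it. The same support could make autoreactive conventional cells more damaging.

Submit the template once that last check passes.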